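A hurried observer, seeing more energy pass between two dyes on the protein EF-Tu, would say that more molecules had closed up. Yet merely freezing and thawing the labelled protein can produce such a signal, unpredictably and for no known reason. It takes a never-frozen reference to expose it.

That observer might also say that Geobacillus spores which stay dormant in glucose cannot respond to it. But ethanol cleaning followed by routine heating nearly eliminates a response that either treatment alone would awaken, possibly because ethanol makes the germination machinery sensitive to heat.

Each time, an effect of heating or cooling is mistaken for the nature of the specimen.

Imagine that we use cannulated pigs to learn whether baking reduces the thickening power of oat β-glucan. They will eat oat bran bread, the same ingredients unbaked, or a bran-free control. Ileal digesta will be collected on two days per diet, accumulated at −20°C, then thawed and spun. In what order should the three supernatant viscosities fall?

You are all thinking about the oven, but this plan contains a second temperature treatment, one that nobody intends to study. Such steps can alter a sensitive structure in every group at once. Our dissolved polymer stands where the protein and the spores stood, and the freezer is what acts on it.

Those examples cannot give us the direction, since one signal rose and the other fell. It is a particular fact about pig digesta that freezing can remove virtually all the measurable β-glucan effect, probably through aggregation. We might see a three-way tie and declare baking harmless.

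To avoid that false negative, measure each supernatant both unheated and after 10 minutes at 80°C in a closed tube, mixed and cooled to the same measuring temperature. Give the bran-free controls identical heating, because they thicken too. Report both readings, subtract the heated control from each heated oat value, and use those differences to compare the recoverable thickening of baked and unbaked bran.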